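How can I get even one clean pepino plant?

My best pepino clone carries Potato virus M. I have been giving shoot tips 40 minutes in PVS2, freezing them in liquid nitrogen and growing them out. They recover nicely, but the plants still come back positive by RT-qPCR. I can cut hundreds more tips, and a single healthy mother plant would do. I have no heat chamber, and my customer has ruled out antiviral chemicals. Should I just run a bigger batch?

Change the exposure first. Keep the tips in PVS2 so long that only about 3–5% regrow after freezing.

Your comfortable exposure probably protects infected cells near the meristem along with healthy ones. Cutting the time to let ice kill more cells is tempting, but expect that to cost shoots and leave the virus. A moderate increase, with around half still regrowing, is also unlikely to work. Extreme osmotic and chemical stress may combine with freezing to finish off the infected cells, although that explanation is unproven.

1. Cut 1 mm apical tips. Give them 24 hours in 0.3 M sucrose, then 16 hours in 0.7 M.
2. Run pilot groups through the whole procedure with 120, 135 and 150 minutes in PVS2 at 22°C. Regrowth can crash within a quarter of an hour, so keep that spacing if you have to shift the range.
3. Freeze on foil in liquid nitrogen for one hour. The long soak does not replace this step.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, and let the tips stand for 20 minutes at room temperature. Move them to 0.6 M sucrose overnight, then to recovery medium, with the first week in darkness.
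5. Pick the time that leaves a few percent making organized shoots. Many tips stay alive without ever making one, so survival will mislead you.
6. Calculate y as the regrowth fraction times the clean fraction. You need ln(0.05)/ln(1−y) tips for a 95% chance of at least one clean plant. Assuming 4% regrow and a quarter of those are clean, that is about 300. Cut extra.
7. Run RT-qPCR on every plant after three months, then on the negatives after three more in the greenhouse.

The evidence is thin and comes from potato, so let your pilot and tests decide. If your customer relents, prefer four weeks on 100 mg/L ribavirin, then 60 minutes in PVS2 and freezing.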